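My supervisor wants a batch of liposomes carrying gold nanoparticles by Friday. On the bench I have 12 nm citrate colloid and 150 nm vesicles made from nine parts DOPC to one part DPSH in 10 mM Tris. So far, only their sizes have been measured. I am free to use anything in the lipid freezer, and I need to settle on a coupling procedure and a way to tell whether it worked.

I must make the vesicles positive before adding them to gold. As they stand, the phosphate in DPSH should leave them negative, and citrate particles would be pushed away without ever touching a thiol. If zeta potential confirms this, I will extrude a 65:25:10 blend by mass of DOPC, DOTAP and DPSH, verify that the sign has flipped, and stir it into the colloid for two hours. I will trust a Z-average rise of about 15–45 nm only if the distribution stays narrow and shows neither loose gold nor aggregates.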